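A label near a working surface can disable the molecule that it reports on, as two unrelated proteins illustrate.

Tau is fused to a labelling enzyme to search for its receptors on cells. With the enzyme at its N-terminus it can stop binding, probably because a binding region is covered, and the cells appear to have no receptor.

A light-driven ion pump expressed in frog egg cells can lose its current when tagged directly at the C-terminus. The tag possibly hampers its action or its passage to the surface, and a sound pump is scored as dead.

**Worked case**

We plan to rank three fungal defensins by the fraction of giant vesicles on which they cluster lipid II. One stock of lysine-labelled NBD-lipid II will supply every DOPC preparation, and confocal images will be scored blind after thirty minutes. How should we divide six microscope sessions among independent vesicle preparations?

All the replicates share one attachment site, so any obstruction there will recur in each. Like the proteins' tagged ends, lipid II's labelled stem may be needed, and the best clusterer could come reproducibly last.

Settle the probe before replicating. Dye on the lysine can hide clustering by stem-binding ligands, probably by interference, although which of these three are affected is unknown. Spend the first session comparing it with lipid II labelled at the tail's far end, both at 0.4 mol%. Check each defensin by atomic force microscopy with and without 1 mol% native lipid II. If the tail probe agrees, use it in five independent preparations, one per remaining session.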